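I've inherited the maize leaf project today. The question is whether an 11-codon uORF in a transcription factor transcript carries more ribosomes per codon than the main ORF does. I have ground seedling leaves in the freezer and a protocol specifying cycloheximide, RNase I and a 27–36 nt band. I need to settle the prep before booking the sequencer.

That band would lose the 21–25 nt footprints from vacant A-sites, which occur even with cycloheximide. They can cluster near starts and, going by just one lab, at stops and in leaders. Eleven codons offer nowhere else to sit, so I'd probably shortchange the uORF, though maybe barely. Other labs' findings are mixed, so I need my own measurement. I'll cut 20–38 nt, confirm that the short reads are periodic, and calculate the per-codon uORF-to-main-ORF ratio with and without them. The difference will show how much the band matters.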